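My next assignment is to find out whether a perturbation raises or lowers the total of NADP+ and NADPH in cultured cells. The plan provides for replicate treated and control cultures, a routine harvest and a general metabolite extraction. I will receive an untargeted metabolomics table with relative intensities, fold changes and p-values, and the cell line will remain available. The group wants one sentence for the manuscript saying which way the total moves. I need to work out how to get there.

I cannot write that sentence from the table alone. Untargeted metabolomics can show this pool moving the wrong way despite replicates and controls. The evidence is a single case in cultured cancer cells, so I do not know how often it happens or whether it affects my system. The cause is unknown too. Poor preservation during extraction, a harvest that affects the groups differently, and differences in comparator or normalization all remain possible.

What I need most is a second measurement on fresh cultures. Reinjecting leftovers would carry along anything that happened while they were prepared.

I will look at related metabolites first. Falling nicotinamide riboside beside apparently rising NADP would be a warning, but I will remeasure whatever they show.

Then I will grow the same groups again, with five replicates each, and obtain cell numbers so that both assays can be compared per cell.

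I will wash twice with PBS, use no trypsin, and quench on dry ice with acidified 2:2:1 acetonitrile:methanol:water containing 15N5-ADP as internal standard. Acid degrades NADPH, so I must promptly bring the pH to 8 with 3 volumes of 2 M ammonium bicarbonate per 22 of extract. Three rounds of freeze-thawing and sonication follow, then centrifugation, with the extracts kept on ice. I will quantify each form by targeted LC-MS against its calibration curve and add the two.

If the assays conflict, I will trace [1,2-13C]glucose for independent evidence on NADPH production through the pentose phosphate pathway, remembering that this is not pool size. Spiking both groups with each form at extraction will test recovery, though it cannot reveal changes during harvest.

If the assays agree, I will report that direction. Otherwise I will report the targeted result and the discrepancy, unless unequal recovery could explain that result, in which case I will claim neither direction.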